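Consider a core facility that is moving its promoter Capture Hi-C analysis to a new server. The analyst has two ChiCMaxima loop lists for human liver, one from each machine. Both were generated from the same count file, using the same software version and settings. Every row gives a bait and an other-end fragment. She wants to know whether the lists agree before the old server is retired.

You may be tempted to allow nearby matches, so recall when that helps. Independent libraries sample different ligation products, and a shared loop often peaks several fragments apart. Exact agreement then runs from under 10% with ChiCMaxima to about 50% with GOTHiC, without higher meaning better. There we choose a tolerance from nearest-call distances, usually 20 kb, at the price of no longer pinpointing enhancers. Labs have had mixed results, so you would check the benefit on your own replicates.

But look at her input. Both lists came from one count file. Nothing was sampled again, and the same calculation on the same counts should put every peak on the same fragment.

She should therefore do the ordinary exact join on bait and other end. She counts the shared pairs, divides by the number of distinct pairs across both lists, and expects 100%. Any unmatched row deserves investigation, perhaps of a changed dependency or a truncated file. Allowing 20 kb here could hide the very discrepancy she needs to find.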